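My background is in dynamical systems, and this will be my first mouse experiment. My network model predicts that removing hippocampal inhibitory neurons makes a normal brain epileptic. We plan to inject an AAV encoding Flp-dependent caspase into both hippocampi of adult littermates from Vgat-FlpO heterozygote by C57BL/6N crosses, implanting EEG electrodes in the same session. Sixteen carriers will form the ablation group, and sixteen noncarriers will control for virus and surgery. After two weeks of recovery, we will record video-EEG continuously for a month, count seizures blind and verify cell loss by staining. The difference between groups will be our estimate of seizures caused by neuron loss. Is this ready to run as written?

The group difference estimates the effect of neuron loss only if nothing else that promotes seizures differs between groups. Injection damage, electrodes and viral exposure are shared, littermates balance most genetic background, and blind scoring limits bias. Sixteen mice per group recorded for a month should reveal a large effect. Early seizures could be missed during recovery, but that matters little for a claim about lasting epilepsy.

Genotype remains. Every ablated mouse carries Vgat-FlpO and no control does, so the design assumes that the allele is inert. Yet the commonly used line has FlpO inserted into the endogenous gene for the transporter that loads GABA into synaptic vesicles. Even insertions designed to preserve a gene can alter its expression, and here that could weaken inhibition throughout the brain from development onward. Carriers might then have occasional spontaneous seizures, or respond more strongly to hippocampal injury. One normal copy reduces this risk without excluding it, and infrequent seizures easily escape notice in an apparently healthy colony.

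In dynamical terms, the groups may start at different distances from the seizure transition, while the prediction specifically concerns a normal brain. Staining would confirm cell loss without separating these explanations, and a short baseline recording could miss rare events. Whether this allele actually promotes seizures is uncertain, but the mechanism is plausible and the present design could not detect it.

The experiment therefore needs one change before running. Randomize carriers to caspase or a dose-matched, Flp-dependent fluorophore virus, with identical surgery and recording, and use that difference as the estimate of ablation's effect. Keep a noncarrier group to establish whether unablated carriers behave normally. If those carriers also seize, the result would show aggravation of an existing susceptibility, and the claim about a normal brain would need another driver line.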